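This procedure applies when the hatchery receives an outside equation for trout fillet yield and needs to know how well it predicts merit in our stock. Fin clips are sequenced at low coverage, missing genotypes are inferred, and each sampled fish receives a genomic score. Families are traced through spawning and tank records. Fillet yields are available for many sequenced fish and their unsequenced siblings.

1. Assemble at least three pedigree generations and all relatives' yields. Exclude training fish's records, which would flatter the equation.

2. Fit each equation's score as mean + animal + residual. Although scores are theoretically fully heritable, sparse reads and tank mix-ups add noise that ignores the pedigree. Audit parentage, samples and imputation when heritability falls clearly below one.

3. Analyse score and yield together by pedigree REML, with yield's fixed effects and unstructured genetic covariances, so that unsequenced siblings contribute.

4. **Estimate both residual variances and their covariance.** A zero score residual should dilute the correlation by treating noise as genetic, and omitting a positive residual covariance should exaggerate it. Start the score residual at 5% of its variance or higher to avoid the boundary.

5. Calculate accuracy as the genetic covariance over the square root of the product of the genetic variances. Record score heritability and standard errors so that readers can judge it.

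6. Repeat with the score residual near zero and no residual covariance, because the expected biases rest on theory. Adopt this version only if the free residual converged to zero.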